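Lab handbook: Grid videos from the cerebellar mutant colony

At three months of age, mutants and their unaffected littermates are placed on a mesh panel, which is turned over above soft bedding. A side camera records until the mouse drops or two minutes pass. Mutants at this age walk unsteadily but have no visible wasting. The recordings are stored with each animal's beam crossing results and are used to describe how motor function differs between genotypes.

Calling dangling hindlegs a fault can label healthy littermates as impaired, even when fall times match.

1. Working blind, count hindlimb releases with the forepaws still gripping. Provisionally treat more as better, since capable mice can apparently spare that support. Never total them with errors.
2. Count and time pauses, starting with a 1 s minimum. Ataxic mice keep their hindpaws attached and often stop for under 3 s, so more means worse.
3. Check both directions against beam results within each genotype, because evidence is limited and weak mice may dangle involuntarily.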